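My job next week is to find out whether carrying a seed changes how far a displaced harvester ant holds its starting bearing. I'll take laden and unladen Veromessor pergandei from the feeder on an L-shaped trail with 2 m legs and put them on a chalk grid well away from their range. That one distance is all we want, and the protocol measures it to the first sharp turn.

Does it matter what the turn means? It would if I were reporting where search begins, since ants moved from the far end of such a trail take up roughly the inner leg's direction before they scatter. But I'm only asked how far the starting bearing lasts, and it ends at that turn whether reorientation or search comes next. Longer tracks wouldn't alter the number. I'll follow the protocol, label the column "distance on initial bearing", and compare the laden and unladen groups on that.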